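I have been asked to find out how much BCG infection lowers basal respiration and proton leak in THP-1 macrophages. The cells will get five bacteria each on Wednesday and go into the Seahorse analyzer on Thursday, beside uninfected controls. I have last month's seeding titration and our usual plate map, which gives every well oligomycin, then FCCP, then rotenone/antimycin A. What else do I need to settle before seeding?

Both answers depend on the background I subtract. At this bacterial load, FCCP followed by the inhibitors can push oxygen consumption above baseline, so my map could make both values negative. I'll give each condition six extra wells that get vehicle instead of FCCP and average their normalized minima after rotenone/antimycin A. Subtracting that condition's average from the last baseline reading gives me basal respiration, and subtracting it from the oligomycin minimum gives leak. Evidence for the rise is limited, so I'll check whether the two sets of wells finish at different rates.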